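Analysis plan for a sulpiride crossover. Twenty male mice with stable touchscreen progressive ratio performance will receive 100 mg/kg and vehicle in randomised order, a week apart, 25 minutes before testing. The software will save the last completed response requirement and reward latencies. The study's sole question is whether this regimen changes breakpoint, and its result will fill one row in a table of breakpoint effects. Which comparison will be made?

Sulpiride can lower activity without clearly shifting task scores, so separate beam analysis is needed before declaring it inactive or movement unaffected. This study asks only about breakpoint, which the ordinary vehicle comparison answers directly.

We will subtract each mouse's vehicle breakpoint from its sulpiride breakpoint and estimate the mean difference with a 95% confidence interval. An interval excluding zero will be reported as a change, and one including zero as no detected change in breakpoint. We will enter the estimate and interval in the table beside the dose and delay.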